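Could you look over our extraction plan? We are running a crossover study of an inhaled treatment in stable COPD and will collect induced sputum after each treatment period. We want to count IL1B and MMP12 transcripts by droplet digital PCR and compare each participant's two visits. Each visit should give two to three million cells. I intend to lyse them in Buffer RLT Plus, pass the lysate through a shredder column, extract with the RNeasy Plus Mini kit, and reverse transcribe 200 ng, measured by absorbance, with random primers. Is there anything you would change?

A sputum pellet contains bacteria as well as human cells, and their DNA can reach the purified RNA despite the kit's gDNA eliminator column. Tough bacteria probably survive the lysis buffer, and the column can capture only DNA that has been released. Your shredder reduces viscosity but is not designed to break bacterial walls.

Digital counting does not protect you. Bacterial DNA absorbs at 260 nm, so your nominal 200 ng will contain less RNA than intended, and the shortfall may differ between visits. The DNA may also compete for reagents during random priming.

Break the bacteria before the column, treating both visits identically.

1. Divide each sample into aliquots of about one million cells. Larger loads need separate validation.
2. Add 350–600 µL of Buffer RLT Plus, allowing for liquid that the beads will retain.
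3. Vortex for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads. This is the essential change, and 3 mm glass beads are an inadequate substitute.
4. Centrifuge at 12,000 × g for 1 minute.
5. Load the supernatant onto the gDNA eliminator column, and purify RNA from the flow-through without DNase.

Keep this kit, since beads followed by TRIzol can still leave DNA. Do not count on cleaning up afterwards either, because repeated DNase treatment degrades the transcripts you want to count.

The supporting evidence is limited, so first split some spare samples and extract them with and without beads. Run endpoint PCR with universal bacterial primers on RNA that has not been reverse transcribed. Test the polymerase without template beforehand, as some enzymes contain bacterial DNA. You want no band from the bead-treated extracts.

Bacterial RNA will remain and confound integrity numbers. Instead, run qPCR on regions of about 75 and 400 bp from one human housekeeping transcript. With comparable efficiencies, a larger Ct(long) − Ct(short) indicates more degradation.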